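Glance at a gel of chromosome-end fragments, and you might declare a mouse's telomeres as long as a person's when they are much shorter. The enzyme cuts farther from the telomere in mice, so each fragment brings extra DNA, and the gel sizes the whole piece.

Now take HIV release, estimated from the structural protein Gag in culture fluid. Block Gag's attachment to membranes with a drug, and the reading can climb while particles all but vanish, probably because the assay also counts soluble Gag. In both cases, a whole has been mistaken for one of its parts.

Let's take that into a planning meeting.

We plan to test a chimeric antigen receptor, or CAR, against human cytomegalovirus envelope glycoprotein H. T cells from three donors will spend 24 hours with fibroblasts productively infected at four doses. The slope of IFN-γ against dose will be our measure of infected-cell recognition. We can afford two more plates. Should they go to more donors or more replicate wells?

Ask first what feeds that slope. If two sources grow together and the assay merges them, replication only makes an inflated number more precise. Our extra DNA, our soluble Gag, would be the response to shed virions, which also display glycoprotein H. Every donor might give a handsome slope while barely recognising the fibroblasts.

With telomeres you can subtract an offset. Here you can't, because two stimuli to a T cell needn't add.

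We know that free virions can activate a CAR against a mouse cytomegalovirus envelope protein, and we need to find out about ours. So spend one plate on 50,000 T cells per well with no targets, adding zero or 0.5 to 8 infectious units of purified virions per cell for 24 hours. Include irrelevant-CAR and non-transduced cells. Spend the other on the fibroblasts themselves, measuring surface antigen and specific lysis.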